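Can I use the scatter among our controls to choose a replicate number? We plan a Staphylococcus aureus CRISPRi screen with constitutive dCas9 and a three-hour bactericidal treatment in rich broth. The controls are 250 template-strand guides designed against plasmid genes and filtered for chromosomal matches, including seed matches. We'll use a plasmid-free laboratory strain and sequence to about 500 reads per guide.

The words "template-strand" caught my eye, because an inefficient inhibitor makes a poor blank when its target responds to small changes. Such guides mildly repress ribosomal genes and can shift them collectively toward tolerance. In that case they belong in a separate analysis, as partial loss-of-function alleles covering genes whose strong guides drop out.

All of that requires a gene for the guide to bind. Yours were designed against a plasmid that this strain lacks, and you have excluded chromosomal matches. With no target, their strand designation is irrelevant, and they are ordinary non-targeting guides.

So go ahead. Calculate log2(stressed/untreated) for all 250 in a pilot, use the scatter in your usual power calculation, and keep the same guides as the null for the full screen.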